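Dear student,

Turn a wheat leaf over in a reflectance clip and its water index can rise, although the leaf holds exactly the same water. The underside probably differs in structure or composition in ways that affect the infrared bands used. The gap can exceed the effect of irrigation.

Something similar troubles dopamine transporter brain scans. Scaling a small head to a template leaves its striatum, the region of interest, oversized. A fixed number of the brightest voxels then samples only the intense core, so binding reads high and disease may be missed.

In both, the build of the specimen leaks into a number meant to describe something else. Now to your project.

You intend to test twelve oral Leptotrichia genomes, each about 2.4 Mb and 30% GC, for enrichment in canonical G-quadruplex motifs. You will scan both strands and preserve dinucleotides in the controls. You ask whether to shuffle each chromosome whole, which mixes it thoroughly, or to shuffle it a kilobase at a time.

A chromosome has a build too, with guanine concentrated in some places and scarce in others. Your enrichment ratio is the water index or binding score, and this unevenness is the leaf structure or head size. Rich regions gain more chance motifs than poor regions lose. Thorough mixing therefore gives controls with too few, and you could announce an enrichment that regional composition fully explains.

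Take the second route. Neither leaves nor brains could tell you the right scale, but in low-GC bacteria the seemingly extra motifs often sit in G-rich patches at least a kilobase or so across. Shuffle non-overlapping 1-kb windows, reassemble them in order, and scan about 1,000 replicates per genome. Keep the whole-chromosome version as a baseline. Try 200 bp too, remembering that small windows can absorb real signal, and rest your claim on the 1-kb result.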